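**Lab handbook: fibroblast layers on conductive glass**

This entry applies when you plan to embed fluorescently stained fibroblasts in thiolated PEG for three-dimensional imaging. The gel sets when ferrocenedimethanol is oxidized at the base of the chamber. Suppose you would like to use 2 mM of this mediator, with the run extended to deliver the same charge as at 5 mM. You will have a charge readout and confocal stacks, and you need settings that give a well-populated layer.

1. **Begin with 5 mM mediator and your cells.** Use 50 mg/mL 4-arm thiolated PEG, pH 7.4 phosphate buffer and indium tin oxide at +0.8 V. This recipe traps mammalian cells, although the best and lowest usable concentrations have not been determined.

2. **Treat 2 mM as a candidate to test.** Matching charge is insufficient. Around live E. coli, 0.5–2 mM passes charge but traps few cells in runs of up to two minutes, while 5 mM traps them well. The reason is unresolved, and fibroblasts may or may not behave the same way.

3. **Make the gel visible.** Include 0.1% of the PEG with a fluorescent label that contrasts with the cell stain. Cells alone cannot show you whether an unoccupied region contains gel.

4. **Standardize the pause after loading.** Cells settle onto an electrode at the base of a chamber. Thirty minutes can multiply the trapped-cell signal severalfold or more at about the same thickness, so unequal pauses can hide or mimic a concentration effect.

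5. **Deposit at 2 mM and 5 mM to equal charge.** Use the same cell suspension for both. This is the central check, because it shows whether time can replace mediator with your cells present.

6. **Rinse, then image.** Rinsing removes cells that were never trapped. Measure thickness and cell signal from confocal stacks taken with the same settings, since a useful layer needs both.

7. **Leave thickness adjustments until the concentration is sufficient.** Time then becomes a useful control. As a guide, 5 mM gives about 60 µm in 60 s, with slowing growth that seldom exceeds 100 µm. Confirm the depth in your own stacks.

8. **Decide from the images.** Adopt 2 mM if it matches 5 mM in thickness and trapped fibroblasts. If it is much poorer, do not bank on prolonged runs or extra voltage. Increase the mediator, with 5 mM as the default.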